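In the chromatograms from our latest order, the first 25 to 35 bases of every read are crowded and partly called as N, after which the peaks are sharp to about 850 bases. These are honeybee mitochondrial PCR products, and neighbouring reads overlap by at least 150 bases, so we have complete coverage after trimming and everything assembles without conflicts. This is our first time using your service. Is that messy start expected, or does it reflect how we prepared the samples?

Yes, that messy start is expected in Sanger sequencing and does not reflect your sample preparation. The shortest fragments separate poorly in the capillary, so the first 20 to 40 or so bases after the primer are usually unreadable. Sharp peaks to about 850 bases are a very good result, particularly for AT-rich honeybee mitochondrial DNA.

With complete coverage and no conflicts, nothing needs repeating, and you can prepare your next samples the same way. As you finish the assembly:

1. Trim both ends of each read by quality, with Q20 as a usual cutoff, and keep the original .ab1 files.
2. Remove any PCR primer sequence at the far end of reads that span a whole product, because those bases come from the primer and can hide real variants.
3. Check important variants by eye, especially where only one read covers them or they follow a long run of A or T.
4. Translate the coding genes with the invertebrate mitochondrial code (table 5) as a quick check for miscalled insertions or deletions.

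If a future project needs the bases right next to a primer, read through them from the opposite direction or place the primer at least 50 to 60 bases before the region of interest.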